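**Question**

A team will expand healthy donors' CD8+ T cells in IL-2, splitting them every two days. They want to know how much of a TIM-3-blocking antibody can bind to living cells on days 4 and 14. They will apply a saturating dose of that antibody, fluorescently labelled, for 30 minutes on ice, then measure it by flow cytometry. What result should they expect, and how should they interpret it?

**Model answer**

An antibody applied to intact cells cannot see past the plasma membrane. This causes an underestimate whenever the quantity sought includes material on the far side. Total TIM-3 is such a quantity: it can rise in these cultures while surface staining falls, since older effectors carry much of the protein within them.

Here, however, the quantity sought is the TIM-3 available to a blocking antibody. Protein that the stain cannot reach is equally unavailable to the blocker, because they are the same molecule. Ordinary surface staining is the appropriate assay.

The team should expect a lower signal on day 14. They should subtract background, compare median intensities within each donor, and interpret a decrease as fewer accessible binding sites per cell.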